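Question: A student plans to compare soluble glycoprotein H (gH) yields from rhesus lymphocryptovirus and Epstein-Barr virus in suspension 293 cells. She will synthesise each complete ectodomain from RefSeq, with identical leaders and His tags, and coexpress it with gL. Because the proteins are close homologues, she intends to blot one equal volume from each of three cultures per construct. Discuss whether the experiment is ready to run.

Model answer: The plan lets overall similarity vouch for the accuracy of individual residues. Similarity is an average, whereas a protein's production can depend on one position. A few miscalled residues barely move that average, and gene synthesis installs them faithfully.

Here the doubtful positions lie within the rhesus ectodomain. She should suspect that its yield will be artificially low. All three cultures would share the defect, making a false species difference look reproducible.

The rhesus RefSeq gene has three surplus bases near codon 614, attributed tentatively to an assembly error. The reading frame is retained, but a cysteine disappears, and this version of gH expresses very poorly in mammalian cells. She should therefore postpone the order and compare the record, residue by residue, with the independent long-read sequence of that strain and several homologues. She should build the resequenced version, keeping the original as a control to measure the effect in her soluble format. A dilution series should replace the single loading, since correction doesn't guarantee equal yields.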